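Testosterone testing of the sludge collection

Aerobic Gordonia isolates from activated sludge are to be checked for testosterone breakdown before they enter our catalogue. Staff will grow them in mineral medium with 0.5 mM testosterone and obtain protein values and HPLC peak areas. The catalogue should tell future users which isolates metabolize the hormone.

1. Test without a carrier, then retest negatives separately with 1% methyl-β-cyclodextrin and 0.1% tyloxapol. Actinobacteria occasionally need a suitable carrier for testosterone, so one medium can hide activity.
2. Lower these provisional doses if they hinder growth on a known substrate.
3. Compare duplicate whole-culture extracts with matched uninoculated and steroid-free controls, to recognize real removal.
4. Repeat all three conditions with extra organic substrate for remaining negatives, since some strains need feeding. Removal then demonstrates metabolism only.
5. Catalogue any reproducible positive. Otherwise, write "not detected" with the media tried.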